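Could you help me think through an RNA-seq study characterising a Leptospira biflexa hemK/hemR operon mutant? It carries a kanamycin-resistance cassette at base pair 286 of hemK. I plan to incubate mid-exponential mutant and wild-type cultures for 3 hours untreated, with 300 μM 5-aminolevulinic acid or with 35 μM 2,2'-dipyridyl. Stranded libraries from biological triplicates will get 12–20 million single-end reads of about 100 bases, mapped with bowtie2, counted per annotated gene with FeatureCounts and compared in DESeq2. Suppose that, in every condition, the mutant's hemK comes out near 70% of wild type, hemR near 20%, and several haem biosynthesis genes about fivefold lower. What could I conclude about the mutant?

FeatureCounts sums reads anywhere in a gene, whether or not the transcript encodes a working protein. An insertion leaves the first 285 bases transcribable, and cassette-driven transcription can add downstream reads. Your 70% is therefore compatible with complete loss of functional HemK and cannot be read as a mild knockdown. Remap to a reference containing the cassette, and inspect stranded coverage on both sides and across the junctions.

You can conclude that the insertion strain has reduced hemR RNA and lower haem biosynthesis transcripts in all three conditions, consistent with HemK/HemR activating those genes. Since both regulators are affected, separating their contributions requires complementation with hemK, hemR and both.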